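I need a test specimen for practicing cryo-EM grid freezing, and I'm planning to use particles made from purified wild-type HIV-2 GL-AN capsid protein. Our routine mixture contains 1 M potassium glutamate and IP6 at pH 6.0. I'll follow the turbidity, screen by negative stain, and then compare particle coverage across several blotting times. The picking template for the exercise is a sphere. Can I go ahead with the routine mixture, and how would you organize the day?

Yes, use your routine mixture. This protein causes trouble when someone borrows an NaCl recipe from HIV-1 and gets little or no assembly, or wants cones and tubes but works below pH 7. You already have glutamate and IP6, and you will be picking spheres, which are the main product at pH 6.0. Raising the pH would shift the sample toward shapes you don't need.

Here is how I would arrange the work.

1. Thaw the protein on ice, spin it briefly and measure its concentration. Set aside enough from one batch for every grid, so that differences in coverage won't reflect different preparations.

2. Make your usual pH 6.0 mixture, checking the pH with the glutamate and IP6 already in it. Reserve some without protein as a blank.

3. Add the protein and incubate as you normally do. Watch absorbance at 350 nm, where you should see assembly begin within minutes.

4. Look at a negatively stained sample. Aggregates can raise the absorbance, and assembly results aren't identical across labs, so let this planned screen confirm that your batch has made regular spheres. Note their diameter for the picking template.

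5. Prepare the sample for freezing by your normal procedure. Concentrated salt reduces contrast in ice, so if that procedure includes a last-minute dilution or wash, apply it identically to every grid and check that the particles remain intact.

6. Freeze duplicate grids at each blotting time. Hold the grid type, glow discharge, sample volume, humidity and blot force constant.

7. Image several comparable areas on each grid. Count intact, separate spheres and record the ice quality alongside each count.

Assemble at pH 6.0 as planned, and keep the blotting time that gives the best coverage in thin ice.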